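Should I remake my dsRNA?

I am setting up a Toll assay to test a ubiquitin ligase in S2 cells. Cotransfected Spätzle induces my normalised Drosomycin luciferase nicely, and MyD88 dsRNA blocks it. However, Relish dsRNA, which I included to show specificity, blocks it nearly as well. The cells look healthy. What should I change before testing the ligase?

Change your specificity control to Imd or Kenny. In S2 cells, this Spätzle response needs Relish as well as Dorsal, yet does without the upstream Imd components tested, so your result alone implies neither faulty dsRNA nor contamination.

Not every lab sees this, so check your stock. Confirm that Imd and Kenny dsRNAs suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. If they spare Spätzle induction relative to GFP dsRNA, proceed with MyD88 as your blocking control. If they reduce it, investigate unintended Imd activation.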